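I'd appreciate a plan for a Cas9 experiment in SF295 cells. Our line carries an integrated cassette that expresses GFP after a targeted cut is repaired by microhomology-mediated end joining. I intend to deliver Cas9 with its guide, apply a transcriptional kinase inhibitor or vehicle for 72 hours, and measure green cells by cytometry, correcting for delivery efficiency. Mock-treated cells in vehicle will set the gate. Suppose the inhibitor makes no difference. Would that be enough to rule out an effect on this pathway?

It would not, because you would be counting green cells from all sources together. A drug can cause fluorescence with no nuclease present, and those extra cells can replace the ones lost through inhibited repair. Birabresib causes such background in U251 cells carrying the I-SceI reporter EJ2-GFP. That doesn't establish it for your drug and cassette, but your design would miss it. The gating sample contains no drug, and correcting for delivery does not remove background.

You may wonder how a drug could do this. It could be that collisions between transcription and replication break the integrated reporter, or that autofluorescence or leaky expression increases without any break. These are only candidate explanations, and the following plan is the same whichever applies.

1. Split one culture four ways: vehicle with Cas9, inhibitor with Cas9, vehicle with mock delivery, and inhibitor with mock delivery. Repeat this layout for any other drug or reporter line.
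2. Keep the inhibitor dose, the 72-hour exposure, and the GFP gate consistent.
3. Compare the GFP-positive percentages of the two samples lacking Cas9. If they agree, interpret the Cas9 pair as you intended.
4. If the inhibitor adds an amount that is substantial beside your normal Cas9-induced signal, the cassette readout is confounded and cannot show that the pathway is spared.

In that event, pre-cut, non-replicating reporter plasmids offer a workable measurement in SF295 cells, though outside the native chromosomal context. Pretreat with inhibitor or vehicle for 2 hours, transfect the cut reporter with a transfection marker, and run cytometry 24 hours later. Under each treatment, transfect parallel wells with plasmids encoding the wild-type fluorescent proteins. Normalize to both the marker and those wells to account for changes in uptake and expression.

Start with the four-way split, and let the pair without Cas9 decide which assay you report.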